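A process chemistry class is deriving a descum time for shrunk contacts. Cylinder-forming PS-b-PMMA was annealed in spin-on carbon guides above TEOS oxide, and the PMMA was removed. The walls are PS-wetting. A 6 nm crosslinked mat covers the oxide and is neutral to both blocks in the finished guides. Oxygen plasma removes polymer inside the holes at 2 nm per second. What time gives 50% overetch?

A hasty calculation would add a thick PS plug and waste mask. Such plugs arise when PS-wetting walls surround a PMMA-wetting floor, as can happen with brushed TEOS. PMMA coats that floor, and its attached PS accumulates beneath the cylinder.

This floor is neutral, so nothing favors a separate PMMA layer, and the cylinder should reach approximately to the mat. The usual budget therefore applies. Removed depth equals rate times time, giving t = 1.5 × 6 nm / (2 nm/s) = 4.5 seconds. Etch, then inspect the transferred holes as usual.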